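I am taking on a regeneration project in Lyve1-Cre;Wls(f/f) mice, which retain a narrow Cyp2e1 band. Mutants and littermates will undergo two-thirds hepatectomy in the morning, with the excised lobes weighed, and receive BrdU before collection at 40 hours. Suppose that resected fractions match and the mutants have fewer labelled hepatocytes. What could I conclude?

Any comparison of recovery assumes an equal starting insult, so am I inferring mine from a marker? That goes wrong when the marker persists but a further step fails. Retroviral cores, for example, can remain intact while copying their RNA poorly, for reasons unknown.

With one CCl4 dose, the danger would be real. These mice can stain for Cyp2e1 yet show no detectable injury, while other zonation mutants show reduced or unchanged damage. I would have to dose first, delete afterwards with an inducible driver, and confirm similar injury.

But my insult is surgical. No enzyme has to activate anything, and the loss of tissue is weighed directly. Both groups have the same fraction to replace, whatever their Cyp2e1 does. I can keep the constitutive line and the planned design, and conclude that the mutants have less hepatocyte DNA synthesis at 40 hours after an equivalent resection.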